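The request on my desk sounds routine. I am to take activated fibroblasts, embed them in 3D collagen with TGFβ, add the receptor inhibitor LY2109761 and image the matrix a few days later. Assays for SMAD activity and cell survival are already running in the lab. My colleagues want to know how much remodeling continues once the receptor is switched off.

A quick answer from one high dose could label remodeling as receptor independent when my inhibitor had caused it. The response can be U-shaped, with suppression around 2 µM and stimulation through MEK–ERK at 20 µM, although SMAD remains off and the cells survive.

Those numbers may shift in our cells, so remodeling itself must guide my choice. I will cover 0.25 to 20 µM in threefold steps and give every dose a partner well without TGFβ. If remodeling rebounds, or those partners exceed matched vehicle, I will lower the dose before interpreting what remains.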